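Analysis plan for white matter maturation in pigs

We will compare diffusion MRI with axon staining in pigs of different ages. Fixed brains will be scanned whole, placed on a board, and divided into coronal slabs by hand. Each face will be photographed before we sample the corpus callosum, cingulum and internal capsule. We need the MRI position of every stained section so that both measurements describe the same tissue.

These photographs arise from a brain that has moved since its scan. On the board, the fissure gapes or closes, and one hemisphere may creep ahead of the other. A straight stroke then exposes different MRI levels on the left and right, which no gently curved sheet can connect accurately. We will consequently register each face twice and merge the results.

**Preparation.** We will draw separate left and right 3D masks and downsample grayscale photographs to the scan's resolution. The cost will be the summed Euclidean distance between modality independent neighborhood descriptors in the photograph and resampled MRI. These encode how each pixel resembles its eight neighbors. Optimization will be bounded and gradient-free.

**Fitting each hemisphere.** A rigid search will cover about 20 mm of depth and 30° about each axis, with the leading candidates refined at increasing resolution. A 3D affine fit will follow. Next come in-plane displacements at about 32 evenly distributed control points, interpolated by Gaussian radial basis functions. Last, all three components will be optimized simultaneously, because in-plane warping alone distorts tissue sampled at the wrong level. We will allow about 7 mm through-plane, a range borrowed from human brains, and check for fits that reach it.

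**Merging.** We will use T(x) = w(x)T_left(x) + (1 − w(x))T_right(x) to avoid a seam in callosal samples. As an untested starting choice, w will decline smoothly from one to zero across the midline, with its width set by callosal alignment and absence of folds.

**Checks.** Gray-white contours will be overlaid at each stage, including after merging. Mismatched anatomical patterns, or Jacobian changes well beyond about 10%, will prompt review. Shear remains an inferred cause and blending has been judged by eye, so independent landmarks will provide our error estimate.

**Histology.** Sections come from beneath the photographed face, so each will be refined directly against MRI within about 2 mm of depth. This refinement will be linear, since featureless white matter invites exaggerated warps.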